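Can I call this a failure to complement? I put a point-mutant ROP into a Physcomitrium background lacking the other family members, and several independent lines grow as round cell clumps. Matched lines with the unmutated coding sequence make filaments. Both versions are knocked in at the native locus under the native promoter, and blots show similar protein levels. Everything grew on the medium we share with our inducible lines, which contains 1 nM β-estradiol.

Yes, report that the mutant fails to complement under these conditions. Estradiol concentration matters when XVE/LexA drives the rescuing gene, because some lines pass through their whole rescue below 1 nM while others need 1 µM before failure can be judged. Your alleles use the native promoter, so the estradiol in the medium does not set their expression, and titrating it would settle nothing. Present the independent lines beside the unmutated controls, quantify cell shape, and include the blots to show that the mutant protein accumulates comparably.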